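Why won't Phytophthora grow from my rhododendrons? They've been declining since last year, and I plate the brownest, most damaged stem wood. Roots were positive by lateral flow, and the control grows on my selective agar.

You are most likely plating tissue that has been dead too long. Phytophthora is active at the advancing edge of a lesion and is displaced by other organisms in old brown wood. With positive roots, it may never have reached those stems at all. Your control suggests the agar is fine.

- Choose a declining but living plant and pare back the bark at the collar. Take 3 to 5 mm pieces of inner bark where brown meets healthy, along with partly browned fine roots.
- Wash well, blot dry and push the pieces into the agar that day. Go easy on surface sterilising, which can kill the pathogen in thin roots.
- Incubate in the dark at about 20 °C and check daily for ten days, subculturing hyphal tips early.

I would bait at the same time. Flood roots and surrounding soil with distilled water, float unwounded healthy rhododendron leaves on top, and plate the edges of dark spots after three to seven days.

If both fail, resample in mild, moist weather, well after any fungicide treatment, or send roots for PCR, because lateral flow kits can cross-react with some Pythium relatives. If you also see leaf blight and shoot cankers, contact your plant health service, as P. ramorum is regulated.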